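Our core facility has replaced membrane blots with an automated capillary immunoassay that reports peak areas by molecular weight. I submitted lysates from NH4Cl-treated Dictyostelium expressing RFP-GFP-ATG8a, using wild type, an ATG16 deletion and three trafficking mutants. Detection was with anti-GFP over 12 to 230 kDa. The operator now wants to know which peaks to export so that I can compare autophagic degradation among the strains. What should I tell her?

Ask her for the full traces and the baseline-corrected areas of any peaks near 70, 54 and 27 kDa. The middle one is likely to carry your answer. These cells can remove ATG8a without separating RFP from GFP, and that happens before the sample reaches any instrument. A template that counts only free GFP as product could therefore report almost no cleavage even in wild type.

Apparent masses can shift in capillaries, so have her run spare lysate with anti-RFP. Both the intact reporter and the linked fluorophores should be detected, whereas anti-ATG8a, if you have it, should recognize only the larger of those two. Check also that the middle peak shrinks relative to the intact reporter in the ATG16 deletion. This matters because the pattern is not established for every construct.

Using anti-GFP areas within the linear range, calculate linked product / (linked product + intact reporter). Count a 27 kDa peak as additional product only if one exists and depends on autophagy. Finally, compare each trafficking mutant with wild type treated and run alongside it.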